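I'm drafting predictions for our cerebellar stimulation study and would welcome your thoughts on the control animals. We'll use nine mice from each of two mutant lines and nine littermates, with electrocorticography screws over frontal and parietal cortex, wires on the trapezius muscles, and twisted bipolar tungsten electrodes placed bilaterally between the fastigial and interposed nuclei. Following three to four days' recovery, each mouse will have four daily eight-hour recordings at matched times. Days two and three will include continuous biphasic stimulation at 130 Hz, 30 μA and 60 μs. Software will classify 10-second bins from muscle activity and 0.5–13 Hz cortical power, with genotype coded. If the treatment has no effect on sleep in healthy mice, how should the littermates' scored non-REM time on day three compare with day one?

The classifier responds to voltages, calling non-REM when slow cortical activity is strong and muscle activity is low. Because day three includes stimulation and day one does not, electrical pickup could change the score without changing sleep.

The cortical band lies well below 130 Hz, so substantial contamination would require aliasing or amplifier saturation. The trapezius channel is more exposed, since it is nearby and records higher frequencies. Pickup large enough to lift sleeping muscle signals to waking levels would turn non-REM bins into wake. However, twisted bipolar electrodes confine the field, the current is only 30 μA, and the pulses occupy roughly 1.6% of the time. Brief, balanced biphasic pulses also carry most of their energy in the kilohertz range. As a rough estimate, even a 1 mV artefact would contribute only about 1 μV at 130 Hz, against waking muscle signals of tens of microvolts or more. With an isolated stimulator and ordinary analogue filtering, substantial misclassification is unlikely.

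Continuing recovery and adaptation to the tether could also alter sleep between days. After three to four days of recovery, this is more likely to produce modest drift than a large change, and matched recording times remove the main circadian difference.

The littermates' scored non-REM time on day three should therefore be about the same as on day one. Switching stimulation on briefly during established sleep will confirm that the filtered muscle baseline does not jump, and unstimulated day four will show any drift over the recording period.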